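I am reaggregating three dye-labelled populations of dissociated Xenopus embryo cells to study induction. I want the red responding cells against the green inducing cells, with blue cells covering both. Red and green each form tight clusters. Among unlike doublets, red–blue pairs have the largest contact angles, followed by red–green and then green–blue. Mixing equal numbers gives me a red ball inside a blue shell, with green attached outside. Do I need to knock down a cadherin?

Possibly not, because cell numbers can change the arrangement while adhesion stays the same. Your angles suggest that the contact you need, red–green, is weaker than its competitor, red–blue. With enough blue cells to cover the red cluster, green loses access. With too few, green can attach to the exposed surface, and blue may spread over both afterwards.

Fix the red and green numbers, and seed blue at its present number, a half, a quarter and an eighth. Image optical sections during sorting and at your endpoint. Patchy blue on red is acceptable early on, but a closed shell around red alone suggests too much blue. Score red–green contact separately from what the shell encloses, and take a dose that delivers both contact and a common covering. Repeat this if you change the red cluster's size. Longer incubation is unlikely to rescue aggregates once their cells stop moving.

The evidence comes from mouse stem cell aggregates, is limited and varies between labs. Check it with this dilution series before assuming that it applies to frogs.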